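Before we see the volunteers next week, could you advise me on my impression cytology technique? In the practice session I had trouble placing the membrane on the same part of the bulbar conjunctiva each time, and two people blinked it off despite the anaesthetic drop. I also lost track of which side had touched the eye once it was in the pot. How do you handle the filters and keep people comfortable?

Fix the gaze and hold the lids, and both placement and blinking should improve. Have each volunteer recline with their head supported and look at a marked target with both eyes open. For temporal conjunctiva, have them look nasally and place the near edge of the filter about 3 mm from the limbus on the horizontal meridian. Keep the site the same for everyone, since goblet cell density varies by region.

Anaesthetic won't stop a blink triggered by touching the lashes or seeing forceps approach. Check for allergies, give your protocol's drop (0.5% proxymetacaine stings less than tetracaine) and wait about a minute. Explain that they may feel pressure and a slight tug. Hold the lids against the orbital rims, wick excess tears from the canthus so the filter doesn't float, and approach from the side. Keep hold of one corner with blunt forceps, press gently for about five seconds, and peel it off before releasing the lids.

For orientation, precut mixed cellulose ester filters to roughly 5 by 7 mm and notch one long edge near a corner. Always apply them with the long edges horizontal and the notch at top right as you face the eye. Whenever you see that arrangement again, you are looking at the back. Fix immediately, one filter per labelled pot or well. Avoid ink, which can run in alcohol.

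If loose filters remain awkward, Millicell inserts or an Eyeprim device give you a handle and an unmistakable cell side, though they cost more and need more exposed conjunctiva. Whichever you choose, stain a few practice samples before next week. Patchy pickup usually means a wet surface or uneven pressure, and any repeat should come from an adjacent, untouched spot.

Afterwards, offer preservative-free lubricant. Ask volunteers not to rub their eyes while numb and to leave contact lenses out for the day. Mild grittiness is normal, but persistent pain, increasing redness or blurred vision needs prompt examination.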